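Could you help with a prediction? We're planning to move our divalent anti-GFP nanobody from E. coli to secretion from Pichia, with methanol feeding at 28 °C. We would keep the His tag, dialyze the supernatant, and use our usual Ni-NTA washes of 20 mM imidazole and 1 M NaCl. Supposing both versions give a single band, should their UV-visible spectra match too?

You are changing the source while keeping the cleanup. A new source brings new impurities, and any that grip the product itself can pass through even a selective purification. If they aren't proteins, matching gels say little about them.

Here the newcomer is a yellow pigment from methanol-induced Pichia, which stays on nanobodies through both of your washes, probably because several kinds of interaction hold it at once. So don't be surprised if only the yeast version has a broad hump around 400 nm. You might take that for a damaged nanobody and abandon a perfectly useful host.

To bring the spectra together, follow the imidazole wash with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) in Tris-buffered saline at pH 8.0. Rinse with 30 volumes of detergent-free buffer before eluting. Triton X-100 leaves the color in place, whereas LDAO clears it without noticeable protein loss, though experience covers only a few related nanobodies. On your first small run, look for protein in the LDAO wash, compare GFP binding with an untreated portion, and confirm that the eluate reads at baseline from 350 to 500 nm.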